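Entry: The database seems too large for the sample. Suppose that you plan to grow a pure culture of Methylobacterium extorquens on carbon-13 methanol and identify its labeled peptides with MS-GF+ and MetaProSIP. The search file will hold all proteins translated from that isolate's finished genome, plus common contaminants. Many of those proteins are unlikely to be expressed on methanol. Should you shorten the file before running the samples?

No. Search the whole file with ordinary false discovery control.

Strict filtering before a search matters when the entries are peptide sequences predicted from spectra. With a permissive Casanovo database and a mock community containing labeled E. coli, for example, same-mass variants outscore reference peptides and receive their spectra. The remedy there is to admit only predictions scoring above 0.99.

Your entries come from the genome of the organism in the flask. The file contains no de novo predictions, so there is no Casanovo score to filter on and no collection of alternative readings of the same spectra. Unexpressed proteins are a normal part of a genome-derived database, and a target-decoy search is designed to deal with chance matches to them. Cutting the list to proteins you expect would risk removing ones that the cells really make.

Proceed as follows.

1. Keep all translated proteins and the contaminant sequences. The contaminants give keratin and trypsin spectra somewhere appropriate to match.
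2. Generate decoys once, either in the file or through MS-GF+, so that the error rate can be estimated.
3. Set the enzyme, modifications and mass tolerance to suit your preparation and instrument.
4. Search the samples, including an unlabeled control, and accept matches at a 1% spectrum-level false discovery rate.
5. Pass the identifications and spectra to MetaProSIP with carbon-13 selected as the label. If the culture will be heavily labeled, include unlabeled reference material so that there are identifiable light peptides to anchor the isotope patterns.
6. Report incorporation by peptide and protein, using the control as the natural-abundance baseline.

A matching genome-derived database is the one to use whenever it is available, and a single bacterial proteome is a routine size for MS-GF+. Leave the file intact and start the search.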